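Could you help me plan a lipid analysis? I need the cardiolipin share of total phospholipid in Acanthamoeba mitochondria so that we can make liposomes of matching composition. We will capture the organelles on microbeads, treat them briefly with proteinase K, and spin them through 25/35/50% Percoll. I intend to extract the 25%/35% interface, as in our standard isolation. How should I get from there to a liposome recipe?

Plan on extracting the 35%/50% interface instead. Proteinase K can make intact mitochondria settle a step deeper, probably by releasing buoyant pieces of other organelles. Your standard fraction could then be rich in foreign lipids, giving you liposomes with too little cardiolipin.

Because this shift has limited supporting evidence, spin an undigested portion alongside and save both interfaces. Use organelle markers and an integrity check to identify the clean, intact mitochondria. Extract that fraction, divide moles of cardiolipin by total moles of phospholipid, and use that proportion in your recipe.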